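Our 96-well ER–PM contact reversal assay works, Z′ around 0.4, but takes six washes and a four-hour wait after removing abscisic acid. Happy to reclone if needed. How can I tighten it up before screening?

I'd reclone into an iLID/SspB tether, which releases within minutes in darkness and eliminates the washes, probably your main source of variation. You'll need a 96-well blue LED array and a red reporter. Start with SspB micro, switching to milli if dark contacts persist, and sort a stable line for low, uniform expression.

If you need to keep abscisic acid, or the slow reversal is the biology you're screening:

- Use the lowest dose and shortest induction giving about 80% response, so there's less to remove.
- Automate the washes with warm medium.
- Normalize each well to its own prewash signal, and fill edge wells with buffer.

With either dimerizer, shorten any long rigid spacers for faster, more complete reversal. Check your signal window afterward, since contacts will be smaller. Narrow gaps can also exclude STIM1 and Kv2.1.

Aim for Z′ above 0.5 on three separate days at your screening DMSO concentration.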